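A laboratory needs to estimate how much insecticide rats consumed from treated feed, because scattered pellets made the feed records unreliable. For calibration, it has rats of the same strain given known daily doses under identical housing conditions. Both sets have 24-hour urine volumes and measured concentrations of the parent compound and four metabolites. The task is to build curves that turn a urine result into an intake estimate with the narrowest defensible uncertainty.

The precision of an intake estimate depends on scatter around the calibration curve. Daily amount, concentration times volume, looks like the cleaner response, but consider how each number arises.

1. Work in logs, as deviations from dose-group means. Let u be the deviation in true urine volume. Collection adds an error e, so the recorded deviation is v = u + e.

2. Write the concentration deviation as c = −bu + g. Here b is 1 for pure dilution and 0 for flow independence, which lipophilic compounds may approach. The term g covers absorption, metabolism and assay recovery. Assume u, e and g are independent.

3. Multiplication adds logs, so the deviation in amount is c + v = (1 − b)u + g + e. The conversion leaves g untouched and introduces e.

4. The variance therefore changes by (1 − 2b)Var(u) + Var(e). With b = 0, it can only grow. Even with b = 1, the saving is just Var(u) − Var(e), and uniform housing with full-day collection probably keeps Var(u) small.

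5. In observable terms, the change is Var(v) + 2Cov(c,v), or Var(v)(1 + 2s), where s is the slope of c on v. Scatter shrinks only when s is below −0.5.

This shows how most of a panel can get worse, and how even polar metabolites can lose or gain merely a few hundredths in R². Those sizes have limited support and the mechanism is unconfirmed, so estimate s for each analyte from the detected calibration values.

Check also whether volume trends with dose, which would change the curve itself. Fit both responses in the same rats, adding amount per kilogram if dosing was by weight and weights differ. Bootstrap rats within dose groups, and calibrate on concentration unless the R² gain is convincing. Finally, check rank correlation and separation of adjacent doses before inverting the curve, because a flat stretch cannot give precise intakes.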